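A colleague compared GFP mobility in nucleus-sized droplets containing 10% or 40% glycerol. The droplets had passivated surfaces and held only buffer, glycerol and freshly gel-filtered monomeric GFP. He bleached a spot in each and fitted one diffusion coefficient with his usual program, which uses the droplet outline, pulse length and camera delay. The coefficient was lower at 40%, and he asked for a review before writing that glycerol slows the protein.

His analysis is appropriate. A lower fitted coefficient becomes ambiguous when a sample may contain a small, slowly moving population. Those molecules remain under the laser and bleach so heavily that a few percent can pull down a one-component fit while the majority diffuses at an unchanged rate. That may happen in living nuclei, although findings for free GFP vary between laboratories and need checking in the cells concerned.

These droplets, however, hold purified monomer in a uniform liquid. There is no chromatin or other structure to hold it back, aggregates have been removed, and the surfaces are treated against sticking. His program also accounts for diffusion during the pulse, which would otherwise lower the estimate even in a pure solution.

He should keep one coefficient per droplet, look over the averaged residuals as for any fit, and compare the mixtures with confidence intervals from independent preparations. A second component would only add poorly determined parameters. If the interval for the difference excludes zero, he can write that glycerol slows GFP.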